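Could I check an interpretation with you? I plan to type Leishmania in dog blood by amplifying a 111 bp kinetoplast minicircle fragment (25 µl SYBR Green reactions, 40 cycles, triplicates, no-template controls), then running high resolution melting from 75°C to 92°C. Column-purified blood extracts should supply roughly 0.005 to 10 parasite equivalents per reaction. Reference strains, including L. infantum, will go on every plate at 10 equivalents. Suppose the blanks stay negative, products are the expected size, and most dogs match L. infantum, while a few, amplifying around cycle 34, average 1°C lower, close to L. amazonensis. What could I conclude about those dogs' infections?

Comparing melting temperatures assumes that samples and references differ only in species. Here they also differ in input by up to 2,000-fold, or about eleven cycles, and the unusual dogs amplify late. Sharing a plate cancels run effects, but not this difference.

A reaction crossing threshold at cycle 34 may finish with less product, and a different dye-to-DNA ratio, than a reference that reached plateau. SYBR Green melting temperatures depend on both. Minicircles also vary in sequence within one parasite. Ten equivalents supply roughly 100,000 molecules, whereas 0.005 supplies about fifty, only some of which match the primers, so a few variants can dominate. One or two substitutions in 111 bp can move the melt by roughly 0.5 to 1°C. Low input can therefore produce a shift as large as the proposed species difference, with correct product size and clean blanks. Sampling would scatter the triplicates, while a yield effect could shift all three together.

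Salt carried over from blood extracts could also alter melting, but column purification and the agreement of most dogs with L. infantum make that a weaker explanation.

These dogs probably carry small amounts of Leishmania DNA, but the species is undetermined, and low-load L. infantum is likelier than L. amazonensis. Both references should be diluted in negative dog DNA to span cycle 34 and beyond, with typing restricted to the range where their melts remain distinct. Assigning L. amazonensis would require sequencing a discriminating locus such as ITS1 or hsp70, preferably from richer material such as a lymph node aspirate.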